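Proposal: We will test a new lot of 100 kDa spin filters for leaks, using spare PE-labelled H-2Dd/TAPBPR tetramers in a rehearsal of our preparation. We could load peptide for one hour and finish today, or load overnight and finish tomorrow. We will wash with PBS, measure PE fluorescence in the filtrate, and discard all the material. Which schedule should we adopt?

Review: A brief displacement followed by filtration would normally make me pause, since a stabilising partner that is slow to leave gets retained with the product. On H-2Dd, TAPBPR remains after an hour with even a high-affinity peptide, whatever the washing, and raises the staining EC50 about 2.5-fold. That is why staining reagents get tenfold peptide overnight at 4 °C and a gel to confirm that TAPBPR has gone.

To mislead you, though, the leftover chaperone must affect what you measure. You are asking only whether PE crosses the membrane. The labelled tetramer is far above the cutoff with or without TAPBPR, so a sound filter holds it either way, and none of it will meet a cell. Take the one-hour schedule, wash as planned, and read the filtrates today.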